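Dear student,

Anyone extracting RNA from worms would assume that a good yield means a good sample. Yet warming the animals in detergent and protease to open them can leave the RNA plentiful but in pieces, probably because nucleases keep working during the slow lysis.

Crystallographers can be caught out too. Over weeks in wet ethanol, a normally sturdy trifluoromethyl group occasionally becomes a carboxylic acid, and the crystal risks being modelled as the compound that went in. In both cases, the material changes during a step regarded as mere preparation.

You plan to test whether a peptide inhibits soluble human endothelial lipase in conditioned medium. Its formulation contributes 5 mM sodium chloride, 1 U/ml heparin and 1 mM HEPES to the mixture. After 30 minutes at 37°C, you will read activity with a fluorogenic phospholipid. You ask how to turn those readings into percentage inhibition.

Your half hour is their lysis or crystallisation, and active lipase is what disappears. Unlike them, you can allow for the loss with a reference tube, provided that it decays equally fast. Plain medium won't. It should keep about 44% of its activity, against 25% with heparin, so an inert peptide would seem to inhibit by roughly 40%.

No analogy could tell you this, and the mechanism is unknown, but that dose of heparin shortens the enzyme's half-life from about 25 minutes to 15, even while shielding it from its natural inhibitor ANGPTL3. Make your reference with the complete formulation, lacking only peptide. Keep everything cold until starting, then sample at 0, 5, 10, 20, 30 and 60 minutes and read at room temperature. Calculate inhibition as one minus the ratio of peptide to reference activity, always at the same time and heparin concentration.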